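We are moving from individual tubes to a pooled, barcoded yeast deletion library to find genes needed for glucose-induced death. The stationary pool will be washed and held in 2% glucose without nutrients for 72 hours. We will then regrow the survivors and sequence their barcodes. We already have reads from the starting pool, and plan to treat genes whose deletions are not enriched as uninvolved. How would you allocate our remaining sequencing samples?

Spend them on two glucose concentrations. Enrichment depends on rescue, and 2% can abolish a survival advantage approaching three orders of magnitude, which deeper sequencing cannot restore.

Plate wild type across a glucose range at your pool's density, and find where killing first levels off above the detection limit. The provisional figure, 10 mM, may not transfer to your library. Select replicate pools there and at 110 mM, with identical regrowth. Compare each barcode's log enrichment over neutral controls between doses, with confidence intervals, and retain low-glucose-only hits as dose-dependent.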